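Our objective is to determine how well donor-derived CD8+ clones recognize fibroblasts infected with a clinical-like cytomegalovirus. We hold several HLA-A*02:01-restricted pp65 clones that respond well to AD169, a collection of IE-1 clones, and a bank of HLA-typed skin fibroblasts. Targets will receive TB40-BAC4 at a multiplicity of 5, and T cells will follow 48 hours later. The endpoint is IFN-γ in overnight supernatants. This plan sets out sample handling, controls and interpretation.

Assay the TB40-BAC4 supernatants undiluted, and design the experiment so that a background pp65 response can be interpreted. Do not project its size from AD169. That strain supplies so much pp65 that presentation probably precedes evasion. With a smaller supply, US11 alone appears able to suppress recognition at 48 hours, so neither the absence of US2, US3 and US6 nor IFN-γ treatment guarantees a signal.

1. Check each clone's restriction against the remaining immunoevasin. HLA-A*02:01 is sensitive to US11, whereas HLA-C*07:02 is largely resistant. Select fibroblasts carrying both. HLA-C*07:01 is no substitute.

2. Prepare uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets from that line. Use dilution series only for positive controls.

3. Test the same infected cells with an HLA-C*07:02-restricted IE-1 clone. To strengthen this control, pretreat targets with 300 U/mL IFN-γ for 72 hours before infection, and wash before co-culture.

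4. Report each clone's response as (infected − uninfected) / (peptide-loaded − uninfected), using targets with matching pretreatment.

5. Interpret a value near zero as poor presentation of the pp65 epitope if the peptide control works and the HLA-C-restricted clone recognizes infected cells. If both specificities respond only to peptide, verify infection by IE-1 staining. Attribute a loss to US11 only after comparison with a matched virus lacking it.

6. Before committing all the clones, pilot earlier addition, virus dose and effector choice, changing one at a time with a single stock. Engineered pp65-specific T cells added at infection can respond to TB40, and a highly active line can degranulate against Merlin-infected targets. Those designs differ in several ways, so earlier addition alone may not work.

Support for the loss comes from a narrow range of conditions, its mechanism is inferred, and other laboratories' results are mixed. The pilot will check whether it applies here. Conclusions will not extend to other allotypes, other cell types or cross-presentation.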